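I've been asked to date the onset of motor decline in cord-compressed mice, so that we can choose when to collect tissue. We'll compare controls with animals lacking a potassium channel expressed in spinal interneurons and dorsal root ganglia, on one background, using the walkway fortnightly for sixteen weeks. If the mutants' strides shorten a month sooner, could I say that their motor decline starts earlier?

I'd be using one number as a clock when two processes might move it. Whichever starts first would set the date, whatever label I gave it. I'm reminded of wheat leaves, whose lower faces read wetter on some reflectance indices, probably because tissue structure enters the signal too.

Losing a channel from sensory ganglia could bring pain forward. I'd then date weakness too early, collect the wrong tissue samples, and perhaps call the stronger genotype the more vulnerable.

So I couldn't say it. With compression, heightened sensitivity can accompany spared motor capacity, and early short, wide steps may be guarding. Every walkway session, from baseline, needs von Frey and tail flick tests, in shams too. For capacity I'll use swimming, where paws carry little weight, and rotarod. Since rotarod training might slow the disease, I'll keep both for the endpoint, and give a separate cohort an earlier endpoint to test the suspected onset.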